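Dear student,

When two functions are housed in the same bit of a molecule, it is hard to evict just one. Protein chemists meet this when they spoil an export motif with acidic residues. In a cell-free system, the sugar attachment site beside it can go empty despite being unaltered, possibly because the enzyme no longer recognises it well.

Virologists meet it in HIV integrase. Mutations chosen to remove RNA binding also remove binding to a host protein that uses the same surface. The enzyme passes its folding checks, so RNA receives all the blame for the resulting defects. In each case, something presumed safe has been lost. Now to your project.

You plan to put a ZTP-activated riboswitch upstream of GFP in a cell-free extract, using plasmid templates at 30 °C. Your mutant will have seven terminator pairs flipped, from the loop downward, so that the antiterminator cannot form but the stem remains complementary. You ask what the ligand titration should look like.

Your two folds compete for one strand, much as integrase's partners compete for one surface. And a complementary stem, like an unaltered sugar site, is only apparently in working order. You hope for a flat, low curve, but a damaged terminator could give a flat, high one. Where the virologist overestimates a role, you would be tempted to deny one.

I can't say which curve you will get. I do know that one purine terminator in E. coli starts leaking at four loop-end flips, with its pairing, GC content and U-tract untouched. The cause is unresolved.

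Please work inward from each end of the shared segment, one added flip per mutant. Assay each terminator with the aptamer and upstream antiterminator strand removed, alongside wild type and a terminator-free reporter. Titrate those that still terminate normally, and rest your argument on the smallest that stay low throughout.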